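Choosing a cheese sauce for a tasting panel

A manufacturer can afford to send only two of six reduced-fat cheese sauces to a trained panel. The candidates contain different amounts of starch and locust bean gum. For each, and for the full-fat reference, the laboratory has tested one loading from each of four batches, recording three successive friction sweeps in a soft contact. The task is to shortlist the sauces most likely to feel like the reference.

Most analysts would first remove the opening sweep, average the others and pick the curves nearest the reference. That can select a sauce which lubricates well only after extensive working. Shear and heat may lower friction more in thickened sauces than in full-fat ones, so a large initial mismatch can nearly disappear by the second sweep.

Base the shortlist on all three states. For each sauce, speed and sweep number, calculate the mean and standard deviation over the four loadings. Plot a panel for each sweep against log speed, and subtract the reference's mean from each candidate's mean within that panel. Include the low-speed peak, where candidates may separate most. Favor sauces whose gaps are small relative to batch scatter in the first panel as well as the later ones.

Before committing, confirm that high initial friction recurs when fresh sauce is placed on cleaned, used pins, which excludes permanent wear as its explanation. No sweep has been established as the best model of eating, so the shortlist remains a prediction for the tasters to test.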